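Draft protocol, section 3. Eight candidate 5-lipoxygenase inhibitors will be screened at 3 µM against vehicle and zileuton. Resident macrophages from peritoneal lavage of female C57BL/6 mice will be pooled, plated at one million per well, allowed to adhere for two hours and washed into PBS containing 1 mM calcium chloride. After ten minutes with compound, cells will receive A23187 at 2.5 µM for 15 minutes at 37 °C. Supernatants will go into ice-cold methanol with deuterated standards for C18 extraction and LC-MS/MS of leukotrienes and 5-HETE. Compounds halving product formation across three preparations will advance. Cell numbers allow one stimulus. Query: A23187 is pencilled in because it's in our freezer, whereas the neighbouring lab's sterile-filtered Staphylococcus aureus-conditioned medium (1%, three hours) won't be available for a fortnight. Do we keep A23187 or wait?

The screen has to show whether a compound suppresses 5-lipoxygenase product formation in intact cells, so I need a strong, reproducible signal with few other ways of losing it. Ionophore stimulation is classically a neutrophil assay, and I have mouse macrophages. Does that matter? Resident peritoneal cells have the enzyme, FLAP and plenty of esterified arachidonate, and they respond well to calcium influx. The buffer supplies calcium and has no albumin to bind ionophore or compounds, so 2.5 µM should be ample. What does change is the product profile, since these cells send much of their LTA4 to LTC4, and LTB4 alone would capture only part of the output.

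A23187 is unphysiological, and inhibitor potency can vary with the stimulus. A compound acting on upstream receptor signalling could be missed, but these are candidates against the enzyme, so bypassing those steps helps me. A hit might instead act on FLAP or arachidonate release, but conditioned medium would leave the same ambiguity, and a cell-free assay can resolve it later.

Could ionophore toxicity spoil the comparison? Fifteen minutes is short, the vehicle wells get the same exposure, and zileuton will show whether the signal can be inhibited. Nor does pooling worry me, because each compound is compared with its own vehicle in three preparations.

What would waiting buy? Bacterial conditioned medium is useful for eliciting a broad mediator profile, including 12/15-lipoxygenase products, but I'm measuring leukotrienes and 5-HETE. Three hours with a variable toxin mixture would allow more product metabolism and more indirect drug effects, and I have no evidence that it gives a better window in these cells. Nothing in the stated aim depends on mimicking infection.

I'm confident that A23187 is the better fit, so I'll keep it and start now, making sure the extraction and LC-MS/MS panel cover LTC4 with a matching deuterated standard.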